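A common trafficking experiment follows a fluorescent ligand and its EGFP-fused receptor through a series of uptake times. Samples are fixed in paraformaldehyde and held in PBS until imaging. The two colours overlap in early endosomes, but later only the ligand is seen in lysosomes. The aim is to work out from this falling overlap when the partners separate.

Open the fixed membranes before measuring overlap, with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. This step follows from the three conditions a tag must meet to be seen: it must arrive, survive and fluoresce.

Overlap reports arrival only if the other two conditions hold. Yet EGFP's ratio of dark to bright molecules is about 10^(6 − pH). Moving from pH 6 to pH 5 takes that ratio from one to ten, so a receptor that never leaves its ligand can appear to depart. Holding fixed cells in PBS sets the outside pH without assuring the inside pH. Permeabilization should equalize them, although trapped acidity remains a hypothesis for why fixed samples stay dim.

To isolate that third condition, change nothing else. Keep an unpermeabilized twin for each time, define lysosomes by fixable dextran in both, and compare background-corrected GFP under identical imaging conditions.

Restored fluorescence establishes arrival. Persistent darkness leaves survival untested, so use lysosomal protease inhibitors and receptor immunostaining before assigning a separation time.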